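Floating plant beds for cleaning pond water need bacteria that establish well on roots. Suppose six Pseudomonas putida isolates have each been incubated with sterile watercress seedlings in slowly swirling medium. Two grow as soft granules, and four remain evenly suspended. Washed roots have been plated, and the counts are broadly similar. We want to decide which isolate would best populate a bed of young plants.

Let a root carry N viable cells per millimeter. Washing retains a fraction r, and each retained cell yields, on average, d colonies. The observed count is C = N × r × d.

Comparing C therefore compares N only when r and d are similar across isolates. A granular isolate may form a deep, fragile biofilm with large N and small r. Further washing shrinks r again, and better homogenization raises only d. Since r is unknown, we cannot divide it out. Furthermore, the detachable portion may start biofilms elsewhere, which is what a plant bed needs. Four requirements follow.

First, we must observe spread itself. Colonize two batches of at least six comparable seedlings per isolate for 48 hours, along with extras. Rinse both and harvest one. Place each remaining seedling, intact and identifiable, in fresh medium as the sole inoculum for a sterile neighbor. After 48 hours near 90 rpm, rinse and harvest the neighbor.

Second, we must keep r high and see where it falls. Limit all rinses to two slow dips in fresh medium, leaving attached granules alone, and photograph the extras beforehand and afterward.

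Third, we must bring d close to one. Vortex each measured root for five minutes with glass sand in 1 mL of saline, checking by microscope for leftover aggregates and chains. Plate dilutions to obtain C = colonies × dilution factor × suspension volume ÷ (plated volume × root length in mm).

Fourth, we must rank mean log C for each assay separately. Matching rankings identify the winner. Conflicting rankings, together with visibly small r, make the direct counts lower bounds and shift the weight to the neighbors.

The neighbor's count has its own r and combines donor load, dispersal, attachment and growth, so it does not recover N. Experimental support is limited to one hydroponic Bacillus lineage. The photographs must establish whether Pseudomonas sheds similarly, and bed performance needs its own test.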